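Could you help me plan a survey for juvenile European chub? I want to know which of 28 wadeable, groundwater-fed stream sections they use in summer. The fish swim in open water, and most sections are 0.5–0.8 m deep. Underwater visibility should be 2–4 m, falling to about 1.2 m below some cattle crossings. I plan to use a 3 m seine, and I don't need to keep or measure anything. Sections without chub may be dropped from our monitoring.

What stands out is that you could drop sections on the strength of an empty small net, in water clear enough to see the fish. In clear, spring-influenced North American streams, snorkeling typically detects open-water minnows and smallmouth bass two to three times as often as a small seine. Your chub may show a similar gap, but you need to test that.

Start by snorkeling wherever horizontal Secchi visibility exceeds 1 m. Cover 100–200 m in daytime, moving upstream at about 2 m per minute. Don't assume that the net is better below the crossings. In those American streams both methods suffer in murkier water, and snorkeling may lead down to about 1 m, on limited evidence.

Before dropping anything, use both methods twice at 10–15 sections likely to hold chub, including several with 1–1.5 m visibility. Alternate which goes first, and catch some juveniles to verify your identifications. If snorkeling wins only in clearer sections, raise the cutoff. If the seine wins or finds chub that you miss underwater, keep using it.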